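**Interpreting residual function**

A western blot can show no trace of the receptor US28 in cells that still signal strongly through it. A small amount probably comes close to saturating the downstream pathway. Investigators must therefore measure signal across a range of expression levels, with receptor-free cells defining zero.

Bacterial settling offers another example. Campylobacter mutants with partly faulty flagella can aggregate normally in plain broth, showing their handicap when detergent is added, possibly because it weakens adhesion. Both readouts can stay high after extensive damage.

**Worked case**

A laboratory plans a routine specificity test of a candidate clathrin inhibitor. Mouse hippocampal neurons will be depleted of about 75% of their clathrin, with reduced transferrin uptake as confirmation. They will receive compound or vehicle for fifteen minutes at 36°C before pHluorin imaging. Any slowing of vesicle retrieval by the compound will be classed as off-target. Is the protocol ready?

The protocol treats a diminished target as an absent one. Wherever a small supply supports most of the output, the remnant still matters, and inhibiting it can have a large effect. Residual clathrin is comparable to the invisible receptor, and retrieval to signalling or settling. A perfectly specific compound could stop retrieval by disabling that remnant and be rejected as nonspecific. Changing the assay medium, as the microbiologist does, would leave this ambiguity in place.

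Synaptic retrieval can run almost normally on one quarter of the clathrin, although transferrin uptake is largely blocked, but fail at about one eighth, even at physiological temperature. The transferrin control cannot establish that the target is functionally gone. Evidence across laboratories is mixed, so calibrate locally before testing the compound. Sample daily from 70% depletion to 90% or more, and plot both processes against clathrin immunostaining. If depletion alone eventually blocks retrieval, abandon the rule that slowing at 75% loss means an off-target action.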